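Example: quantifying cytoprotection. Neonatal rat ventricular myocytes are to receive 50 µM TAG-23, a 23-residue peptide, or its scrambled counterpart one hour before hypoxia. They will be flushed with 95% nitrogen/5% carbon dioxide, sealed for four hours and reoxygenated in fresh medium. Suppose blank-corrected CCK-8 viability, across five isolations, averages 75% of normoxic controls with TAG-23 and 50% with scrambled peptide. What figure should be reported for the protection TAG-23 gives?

I start with the two losses: 50 points of viability with scrambled peptide and 25 with TAG-23. Before crediting that gap to protection, I want to know whether the scramble could be lowering the baseline. A 23-residue peptide weighs roughly 2.5 kDa, so 50 µM is about 0.13 mg/mL. That is enough for a membrane-active sequence to do harm, but most short peptides are tolerated at this level, and the two share composition and charge. To explain the whole gap, the scramble would have to remove a third of the signal that would otherwise survive, while TAG-23 did nothing. Nothing here suggests that, and 50% is an ordinary result for hypoxia and reoxygenation alone.

Next I ask whether anything runs out unevenly. Assuming 100 µL per well, there is roughly 20 nmol of dissolved oxygen, which should be largely lost to the flushed gas and respiration over an hour or so. That shortens the effective hypoxia, but equally in both arms. Each well also receives about 5 nmol of peptide, against at least 500 nmol of glucose in ordinary medium, so it is too little to matter as fuel.

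Could the peptide reduce the CCK-8 reagent directly? The fresh medium removes nearly all of it, perhaps leaving a few micromolar at most, and the scramble has the same reactive residues. I cannot see that producing 25 points, although I would describe the readout as metabolic viability, since it measures dehydrogenase activity.

I would report that TAG-23 raised CCK-8 viability by 25 percentage points over scrambled peptide, from 50% to 75% of normoxic control, with a confidence interval from the five paired isolation differences. Expressed as protection, it prevented 50% of the viability loss seen with scrambled peptide, calculated as (75 − 50)/(100 − 50).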